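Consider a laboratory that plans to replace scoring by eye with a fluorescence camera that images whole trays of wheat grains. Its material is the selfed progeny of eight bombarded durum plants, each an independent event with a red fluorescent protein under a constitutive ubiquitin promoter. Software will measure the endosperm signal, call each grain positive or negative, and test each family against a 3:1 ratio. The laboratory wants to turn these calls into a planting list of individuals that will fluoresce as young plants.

Each grain in such an image contains two products of fertilization, the triploid endosperm and the diploid embryo. They normally inherit the same inserts, so a positive endosperm marks a carrier. Only the embryo becomes a plant, however, and even a precise measurement of endosperm cannot establish that the plant will express.

In first-generation progeny of bombarded emmer with mostly multicopy Act1-GFP inserts, scored by eye, fluorescent grains can produce dark seedlings. Most grains agree in the two tissues, but occasionally a whole event lacks fluorescent seedlings, and a 3:1 endosperm ratio does not guarantee agreement. The transgene may be silent in one tissue, or a faint signal may simply be overlooked. With durum, another promoter and a camera, the mismatch is a risk of unknown size and direction. No fixed correction should therefore be built into the software.

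Test the calls for each event as follows.

1. Retain several independent events until their seedlings have been examined.
2. Draw about 30 positive grains and some negative grains from each, and add wild-type controls.
3. Germinate them in labelled positions. For immature grains, one option is to excise the embryos 20–25 days after anthesis and grow them on sterile medium.
4. After about a week, compare each seedling with wild type at identical camera settings.
5. Divide the number of dark seedlings from positive grains by the total number of seedlings from positive grains. Zero out of 30 places the failure rate below roughly 10% with 95% confidence.
6. If the nature of a failure matters, use PCR and RT-PCR to distinguish a missing transgene from a silent or weakly expressed one.

Then draw up the planting list family by family. Accept the camera's calls, with occasional seedling checks, for families in which every tested positive grain gave a fluorescent seedling. Screen the seedlings themselves in families with a few failures, and replace any event whose positive grains gave mostly dark seedlings.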